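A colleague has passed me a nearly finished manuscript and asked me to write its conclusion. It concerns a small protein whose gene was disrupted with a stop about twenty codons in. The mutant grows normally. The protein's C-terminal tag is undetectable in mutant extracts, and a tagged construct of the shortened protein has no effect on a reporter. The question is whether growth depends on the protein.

Neither check examines what the mutant actually makes. Translation ends before the tag, so the blot would be blank whether or not the peptide works. The fusion is a different molecule, because even a small tag lengthens this peptide by about half and could wreck an otherwise full activity. Moving or swapping the tag would leave the same doubt. There is too little evidence to say how often this happens, so I need a direct comparison.

I'll list the possible products, including any from downstream in-frame starts, and build a null that makes none, changing the transcript as little as possible. Then I'll assay wild type, the exact untagged allele, the null and an empty control together. With normalized signals, retained activity is (null − mutant)/(null − wild type). Roughly zero supports loss, and roughly one or more indicates retention.

Next I'll grow the null. Normal growth would make the protein dispensable in these conditions. If only the null struggles, I'll try rescuing it with the untagged fragment. For now, my conclusion will say that truncation caused no detectable defect, that the peptide may be active, and that the requirement remains unresolved.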